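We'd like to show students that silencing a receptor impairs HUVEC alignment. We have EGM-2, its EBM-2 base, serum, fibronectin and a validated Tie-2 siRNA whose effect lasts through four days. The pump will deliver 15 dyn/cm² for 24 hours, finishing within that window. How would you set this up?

Recovery of the protein during flow needn't concern you, as the silencing outlasts the run.

A demonstration like this can fail when the target is needed only in certain surroundings. VEGFR2 is such a target: for unknown reasons, its knockdown impairs alignment and elongation in M199, with or without supplements, but not in EBM-2 with 2% serum, where shear nevertheless phosphorylates it. Your target, though, is Tie-2, which HUVECs require in both media, so your usual base will serve.

Seed control and silenced cells on fibronectin at 100,000 per cm², and grow them for 48 hours in EGM-2. Change to EBM-2 with 2% serum four hours before flow, shear as planned, and stain VE-cadherin. Expect rounder, less aligned cells after knockdown.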